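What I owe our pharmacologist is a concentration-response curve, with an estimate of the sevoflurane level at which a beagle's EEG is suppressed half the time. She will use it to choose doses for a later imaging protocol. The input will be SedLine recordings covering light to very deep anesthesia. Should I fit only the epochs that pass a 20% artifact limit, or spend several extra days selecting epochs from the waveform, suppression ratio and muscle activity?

The slower selection is worth it, because my estimate depends on having a faithful upper part of the curve. SedLine can mark a dog's heavily suppressed EEG as artifact with very little muscle signal present. At the highest sevoflurane doses, artifact can average roughly half, with a wide spread.

If the limit removes the flattest epochs at each concentration, the survivors will understate suppression. My halfway concentration could then come out too high, and she could choose more anesthetic than she needs. A smooth fit would not reveal the mistake.

I will view each epoch's waveform with its suppression ratio and muscle reading, accepting true suppression and rejecting movement or proven lead faults. Low-artifact epochs get the same treatment, since they can be deeply suppressed too.

Within each dog, I will also compare flat with continuous passages while the muscles are quiet and the leads undisturbed. Artifact that repeatedly follows the flattening shows that the limit would cut deep data, whereas high values in both send me looking for contact problems or interference.

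I will book the extra days and fit the reviewed epochs.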